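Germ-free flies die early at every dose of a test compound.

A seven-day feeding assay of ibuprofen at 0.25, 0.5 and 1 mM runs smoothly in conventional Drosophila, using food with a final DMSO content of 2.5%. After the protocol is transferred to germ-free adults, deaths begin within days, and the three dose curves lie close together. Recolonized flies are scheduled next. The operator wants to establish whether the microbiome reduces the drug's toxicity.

The likely cause is the vehicle. DMSO at 2.5% can be lethal to germ-free adults on its own, however well conventional flies cope. Because every dose contains the same amount, it can pull all the curves down together and mimic a loss of microbial detoxification.

Do not simply repeat the run with an extra solvent-free group. That can confirm the diagnosis, but the dose-response curve will remain unusable. Rebuild the assay as follows.

1. Cut DMSO to 0.25% or below.

2. For 0.25%, prepare stocks at 400 times the final dose. Here they are 100, 200 and 400 mM, dispensed at 250 µL per 100 mL of food.

3. Inspect the strongest stock for undissolved material before passing it through a sterilizing filter. If solids persist, drop the top dose, blend the powder into the food, or qualify another solvent. Do not add more DMSO unless germ-free flies have been shown to tolerate that amount.

4. Compare vehicle food with solvent-free food in germ-free adults, using the assay diet for the full week. Record the sexes separately, since lethal concentrations of chemicals can differ roughly twofold in either direction.

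5. Restart every arm at the reduced level, including the conventional arm. Keep the old results out of the comparison.

6. Set up both control foods for conventional, germ-free and recolonized flies alike. Flies given bacteria such as Acetobacter tropicalis can survive worse on dilute DMSO than flies left sterile.

The fault is cleared when the two control curves track each other within every condition. If they separate, reduce the solvent again and rerun. Once they agree, measure ibuprofen's effect against the matching vehicle control and compare that effect between conditions.

This guidance rests on one strain, and neither the mechanism nor a safe limit is known. Mortality may differ on your diet, so do not skip step 4.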